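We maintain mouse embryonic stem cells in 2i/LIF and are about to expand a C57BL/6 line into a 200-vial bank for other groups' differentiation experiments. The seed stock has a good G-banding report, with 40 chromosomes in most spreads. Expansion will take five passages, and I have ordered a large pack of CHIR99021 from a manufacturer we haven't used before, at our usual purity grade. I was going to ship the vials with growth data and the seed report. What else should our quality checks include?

Add a chromosome comparison before you expand. In rat ES cells, CHIR99021 from another manufacturer can roughly double aneuploidy, sometimes worse, in about three passages without visibly affecting growth. Whether mouse cells respond similarly is not established, but neither your growth data nor the seed report would reveal it.

Hold the seed stock in the freezer and split one vial between your established inhibitor and the new pack, changing nothing else. Run both for five passages to mirror production, ideally repeating with a second thaw. Ask for about 55 G-banded spreads per culture, scored under coded labels, with gains and losses listed.

For each culture, take the euploid fraction p among n spreads and compute v = p(1 − p)/n. The loss of euploidy is p_old − p_new, give or take 1.96 × √(v_old + v_new) at 95% confidence.

Use the pack only if those cells meet your release standard and the interval excludes an unacceptable loss. Score additional spreads if you cannot tell. Should it fail, expand untouched seed in the established product. Finally, karyotype the finished bank and ship that report, stating the inhibitor's manufacturer and lot.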